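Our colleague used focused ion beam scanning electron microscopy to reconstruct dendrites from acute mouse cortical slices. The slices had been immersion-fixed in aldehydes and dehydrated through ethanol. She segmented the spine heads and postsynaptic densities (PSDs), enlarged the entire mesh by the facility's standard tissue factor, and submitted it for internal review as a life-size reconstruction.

The scaling needs redoing. Whichever microscope follows, this preparation can leave heads shrunken and PSDs unaffected. Stretching the whole mesh enough to restore the heads would make PSD areas roughly 50% too large.

Return to the unscaled segmentation and treat the structures individually. Start with 1.22 times the head diameter, or 1.81 times its volume, and retain the original PSD measurements. The head factor does not apply to necks. Because reports of this shrinkage conflict, validate heads and PSDs separately using tissue split between this protocol and high-pressure freezing.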